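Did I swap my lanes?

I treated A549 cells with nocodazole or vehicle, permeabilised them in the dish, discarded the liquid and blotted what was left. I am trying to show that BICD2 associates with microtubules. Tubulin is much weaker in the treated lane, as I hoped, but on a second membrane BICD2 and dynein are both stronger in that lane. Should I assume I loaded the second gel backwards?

A lane from this preparation pools microtubules with nuclei and anything else that resists detergent. Each band therefore shifts by its gain on those other structures minus its loss from microtubules, and the gain can win.

Your lanes may well be right. Nocodazole is expected to deplete tubulin yet enrich dynein, BICD2, dynactin and LIS1 in this material. The likely destination is the nuclear envelope, much as dynein normally gathers at nuclear pores in G2.

Probe tubulin, MAP4 and BICD2 on one membrane, checking loading by total protein stain. If the first two drop while BICD2 climbs, a reversed gel cannot explain it. Add dynactin and LIS1 to see whether the group moves together, and measure the increase across replicates. Then stain BICD2 and DYNC1LI1 under four conditions: vehicle and drug, each fixed before and after extraction. Look for a nuclear outline that brightens with drug and survives detergent.

Do get those images, as BICD2's relocation is partly inferred and cell types may differ. The stronger band alone neither proves nor excludes microtubule association.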